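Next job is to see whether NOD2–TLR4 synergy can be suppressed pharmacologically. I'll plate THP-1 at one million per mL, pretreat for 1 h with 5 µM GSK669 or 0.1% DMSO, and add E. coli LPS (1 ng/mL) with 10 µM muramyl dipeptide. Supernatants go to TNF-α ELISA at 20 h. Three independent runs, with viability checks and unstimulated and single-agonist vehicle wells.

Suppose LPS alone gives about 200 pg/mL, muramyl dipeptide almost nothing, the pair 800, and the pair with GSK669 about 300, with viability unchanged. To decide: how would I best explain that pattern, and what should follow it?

The best explanation is that GSK669 blocks the NOD2 contribution and so removes most of the synergy. Muramyl dipeptide does almost nothing alone but raises the LPS response from 200 to 800 pg/mL. The drug cuts that 600 pg/mL excess to about 100, a reduction of roughly 80%, without loss of viability.

Could it be inhibiting TLR4 signalling instead? That would require an off-target effect large enough to remove about 60% of the total output. GSK669 is a selective inhibitor of NOD2 responses, and 5 µM is an ordinary working concentration, so this is unlikely. The response also settles just above the LPS-only level, as expected when the NOD2 input is largely lost and the TLR4 input remains.

Next I will run a GSK669 concentration series against the pair and against LPS alone. This will give the potency and test that explanation directly. I expect the combined response to fall towards a plateau near 200 pg/mL while the LPS-only response stays roughly flat.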